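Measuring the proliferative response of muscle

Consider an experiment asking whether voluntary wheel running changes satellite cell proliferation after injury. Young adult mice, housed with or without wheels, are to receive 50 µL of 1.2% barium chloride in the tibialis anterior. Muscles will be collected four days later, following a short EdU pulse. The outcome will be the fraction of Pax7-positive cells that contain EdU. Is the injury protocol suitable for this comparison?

The choice of injection depends on when the cells will be examined. It matters greatly for activation work in the first day or so. In this muscle, 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL does, and even the smaller amount removes about half from the count. Experiments at that stage call for 10 µL, with spared tissue scored separately.

Here the muscles are collected on day four, and the outcome is the fraction of cells cycling. By then proliferation is similar after either volume. Reducing the injection would offer no advantage for this measurement, and it could leave patches of muscle uninjured.

The usual procedure therefore applies. Inject both housing groups in the same way, and keep the interval between EdU and collection constant. Stain sections from several levels for Pax7 and EdU, and score them without knowing the group. For each mouse, divide the number of double-positive cells by the total number of Pax7-positive cells. Keep the 50 µL injection, and compare these fractions between runners and sedentary animals.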